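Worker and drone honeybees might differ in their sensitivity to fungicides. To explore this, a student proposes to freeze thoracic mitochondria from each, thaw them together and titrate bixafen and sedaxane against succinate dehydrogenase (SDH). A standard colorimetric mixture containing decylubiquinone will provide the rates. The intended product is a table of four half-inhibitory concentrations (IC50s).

An IC50 belongs to a reaction mixture as well as to a compound. In freeze-thawed honeybee mitochondria, bixafen inhibits to a different degree once decylubiquinone is supplied. The standard mixture alone cannot reveal that dependence, or show whether it extends to sedaxane.

1. Set up succinate:cytochrome c reductase, which links SDH to complex III through endogenous quinone. Adjust worker and drone samples to similar uninhibited SDH activity and monitor 550 nm.

2. For each sample and fungicide, compare replicate treated and solvent-only reactions near the IC50, both with and without 80 µM decylubiquinone. Deduct the malonate-insensitive background before calculating percent inhibition. This comparison decides the recipe.

3. Bypass SDH with glycerol-3-phosphate, deducting the antimycin-insensitive background. Where this route is inhibited, also titrate complex III at a constant, recorded decylubiquinol concentration. A control IC50 near the succinate value, which bixafen gives in honeybees, means that complex III may share responsibility.

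Retain added quinone freely only where step 2 shows no shift. Elsewhere, build the table from unsupplemented reactions or print the quinone concentration beside each entry.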